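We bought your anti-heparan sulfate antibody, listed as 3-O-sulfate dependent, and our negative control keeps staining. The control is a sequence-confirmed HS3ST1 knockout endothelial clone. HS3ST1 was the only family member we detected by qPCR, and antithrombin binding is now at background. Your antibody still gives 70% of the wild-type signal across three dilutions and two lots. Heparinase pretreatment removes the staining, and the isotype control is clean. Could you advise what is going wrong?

Most likely your staining is real, but your knockout may not be a true negative for 3-O-sulfate. Deleting HS3ST1 can remove the antithrombin-binding sites while leaving much of the other 3-O-sulfation in place. Antithrombin recognizes only certain motifs, and undetectable transcripts do not guarantee absent products, so both checks can miss the same material. How much remains in your clone is uncertain until measured.

The other possibility is that the antibody also recognizes highly sulfated regions without 3-O-sulfate. Your heparinase and isotype controls show that the staining is on heparan sulfate, and the dilutions and lots argue against saturation or a bad batch, but none separates these explanations. Please hold off using it as a 3-O-sulfate readout until they are resolved.

Have both lines analyzed by LC-MS/MS with labeled 3-O-sulfated standards covering several motifs. Ask for tetrasaccharides as well as disaccharides, because many 3-O-sulfated sites resist digestion and routine analysis misses them. Substantial residual 3-O-sulfate would disqualify the control without proving the antibody specific. Staining without any would support cross-reactivity, though structures outside the panel remain unmeasured. Also check that your qPCR covered the knockout clone itself and that the primers work on positive control RNA, especially for HS3ST3A1 and HS3ST3B1, and knock down any that appear.

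The quickest direct test of the antibody is competition. Preincubate a subsaturating antibody concentration with a matched pair of defined oligosaccharides, ideally octasaccharides or longer, differing only in 3-O-sulfation. Titrate from about 0.1 to 100 µM, with heparin as a positive control, and stain both lines. Similar inhibition means that 3-O-sulfate is dispensable in that sequence, while a shifted curve indicates a preference, possibly just for the extra charge. If neither competes, try another motif.

Don't assume the lost 30% is the specific component, because clones can differ that much in total heparan sulfate. Stain in parallel with 10E4 as a rough measure of abundance, and see whether re-expressing HS3ST1 restores the signal.

For your next experiment, labeled antithrombin with your knockout as the control is the better probe for HS3ST1-dependent, antithrombin-binding sites, and LC-MS is the fallback for 3-O-sulfation more broadly. Please send us both lot numbers and your titration and control data for a specificity review, and request a refund or credit if the tests point to cross-reactivity.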